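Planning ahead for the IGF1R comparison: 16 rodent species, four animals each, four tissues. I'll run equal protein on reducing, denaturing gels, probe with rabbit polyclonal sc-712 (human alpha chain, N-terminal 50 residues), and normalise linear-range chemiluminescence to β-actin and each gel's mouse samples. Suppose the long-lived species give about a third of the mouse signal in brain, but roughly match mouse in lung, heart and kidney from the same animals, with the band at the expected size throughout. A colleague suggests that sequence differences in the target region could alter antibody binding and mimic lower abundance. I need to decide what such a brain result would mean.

My colleague's mechanism is possible, since a few substitutions within 50 residues could weaken even a polyclonal's binding. But each animal makes its receptor from the same gene in all four tissues. An affinity loss large enough to cut the brain signal to a third should also cut lung, heart and kidney to a third. To rescue that explanation, I would need all three tissues to carry a compensating threefold excess, across several species, which seems very unlikely.

Could the handling hide the epitope only in brain? SDS and heat unfold the receptor and strip away partners and lipids, while the reducing agent frees the alpha chain. Glycans survive, and brain receptor is glycosylated somewhat differently, but I am comparing brain with brain. Masking would have to be specific to both tissue and species, and block two-thirds of polyclonal binding without an evident size shift. Membrane, blocker, secondary antibody and substrate treat all lanes alike, and detection is linear, so none offers a plausible route to this pattern.

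That leaves me with what the signal is divided by. Larger brains contain more white matter, so lysis buffer and clearing spins meet more myelin, and equal protein may represent a different mixture of cells. Actin content could shift too. I would expect modest effects in matched regions, whereas a threefold actin difference would be obvious against a total-protein stain.

I would read the result as a real, brain-specific reduction in IGF1R, to about a third of the mouse level relative to actin. The other three tissues already provide the control for antibody binding. I would dissect the same brain region throughout and check total protein, and I would treat the link to longevity as an association that still needs body size and ancestry accounted for.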